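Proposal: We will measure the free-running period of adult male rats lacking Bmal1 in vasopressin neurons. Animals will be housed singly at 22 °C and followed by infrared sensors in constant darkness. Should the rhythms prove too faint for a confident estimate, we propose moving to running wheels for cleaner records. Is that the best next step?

Review: The fallback treats a change of assay as a clearer view of the same thing. When a rhythm is marginal, however, different outputs may disagree about whether it persists at all, and the answer can shift as recording continues. Here you would exchange general movement for voluntary running, and might end up calling rats arrhythmic whose movement still cycles.

Mice give grounds for this concern. With Bmal1 deleted in vasopressin neurons, they usually keep a weak home-cage rhythm, yet most can lose their wheel rhythm after 10–20 days in darkness. The cause is unknown and laboratories report mixed results, so in rats this is a suspicion to test.

Please don't count on wheels to sharpen the rhythm. Keep the sensors, add temperature recording if possible, and follow parallel groups with and without wheels for about four weeks in darkness. Run chi-square periodograms on equal early and late windows for each rat, including the final week, and confirm that controls pass in windows that short. Report the fraction rhythmic by assay and window, and estimate period only where a rhythm remains.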